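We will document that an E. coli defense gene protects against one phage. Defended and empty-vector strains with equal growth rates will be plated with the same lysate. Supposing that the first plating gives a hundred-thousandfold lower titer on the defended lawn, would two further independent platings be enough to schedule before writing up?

A sickly host might mimic defense, but equal growth rates put that worry aside.

The schedule relies on a pass-or-fail readout, and those can stay unchanged through substantial impairment. Plaque counts can miss defense, probably because a reduced yield still produces a plaque. That misleads when counts barely fall and the gene is dismissed. Your supposed drop is five orders of magnitude, which already demonstrates protection, and any overlooked inhibition would only strengthen the claim. Keep the schedule.

1. Grow fresh, independent cultures for each repeat.
2. Plate enough dilutions to obtain countable plaques on both lawns.
3. Report the mean log reduction and its uncertainty, giving a detection limit if no plaques appear.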